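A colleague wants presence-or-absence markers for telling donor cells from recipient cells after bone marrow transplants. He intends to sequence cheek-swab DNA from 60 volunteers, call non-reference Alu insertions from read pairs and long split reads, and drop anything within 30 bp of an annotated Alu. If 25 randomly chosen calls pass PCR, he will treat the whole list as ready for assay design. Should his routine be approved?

Human Alu candidates near 7SL RNA annotations are often false, going by PCR of gene-interrupting calls with no matched comparison. His Alu mask misses 7SL, which RepeatMasker classes as srpRNA, and 25 random tests can easily miss so small a group. His pad is also too narrow, because read pairs flanking reference Alus mimic insertions, as judged from alignments rather than error counts. Approve the routine with two changes. He should mask one library fragment length around reference Alus for read pairs only, and discard every candidate within 200 bp of a 7SL annotation before designing assays.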